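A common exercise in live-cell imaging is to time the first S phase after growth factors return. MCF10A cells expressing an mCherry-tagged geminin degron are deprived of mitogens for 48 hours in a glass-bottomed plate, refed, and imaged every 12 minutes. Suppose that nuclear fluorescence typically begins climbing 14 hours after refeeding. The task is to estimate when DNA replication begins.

These traces arise because the reporter accumulates once APC/C-Cdh1 switches off. In cycling cells, replication starts at about that moment. In the first cycle after starvation, detectable EdU incorporation follows about an hour later, so onset calls entry early.

Calculate entry as onset + d − refeeding time, where d is the delay for that condition. Assuming one hour gives about 15 hours here. Evidence for this value is limited, so state the assumption and check it: pulse filmed cells with EdU, fix, and find how long after onset median EdU rises and stays above G1 background.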